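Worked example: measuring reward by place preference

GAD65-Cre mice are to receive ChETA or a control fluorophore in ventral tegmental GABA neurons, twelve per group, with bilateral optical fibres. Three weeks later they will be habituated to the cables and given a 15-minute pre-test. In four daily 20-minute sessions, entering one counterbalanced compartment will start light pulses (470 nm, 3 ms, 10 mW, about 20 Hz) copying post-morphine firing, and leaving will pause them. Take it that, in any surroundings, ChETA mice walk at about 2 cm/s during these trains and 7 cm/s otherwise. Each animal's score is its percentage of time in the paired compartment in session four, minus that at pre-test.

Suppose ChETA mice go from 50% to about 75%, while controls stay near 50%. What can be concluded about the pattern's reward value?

Let's imagine that we call this pattern rewarding and turn out to be wrong, although the controls behaved perfectly. The fluorophore group covers light, heating and cables, while counterbalancing covers side bias. Neither covers something the opsin does to behaviour besides reward. Our score is collected with stimulation running, and we know that stimulation slows the mice.

So let's draw a mouse with no preference at all. It wanders through two equal compartments, covering the same average distance per visit in each. At 2 cm/s on the paired side and 7 cm/s on the other, each paired visit lasts 3.5 times as long. Its expected share of time there is 3.5 divided by 4.5, or about 78%.

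That estimate is rough, since real mice pause and turn, but it matches the whole of the observed rise to 75%. The slowing occurs in any surroundings, so we can't explain it as mice choosing to linger somewhere they like. Subtracting the pre-test doesn't help because the light was off then, and controls stay at 50% because the light doesn't slow them. The pattern could still be rewarding, but we don't need any reward to get these numbers.

To separate the explanations, we should add a laser-free test the day after training, when both sides can be explored at normal speed, and check that speeds really are equal. Better still, we could condition with equal, confined exposures to each side before that test, so that familiarity is matched. A persisting preference relative to controls would support learned reward. Nose-poking for brief trains, compared with an inactive port, would provide independent evidence.

As it stands, we can conclude that stimulation increases occupancy by about the amount its motor effect predicts. The result does not establish that the pattern is rewarding, and its reward value remains undetermined.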